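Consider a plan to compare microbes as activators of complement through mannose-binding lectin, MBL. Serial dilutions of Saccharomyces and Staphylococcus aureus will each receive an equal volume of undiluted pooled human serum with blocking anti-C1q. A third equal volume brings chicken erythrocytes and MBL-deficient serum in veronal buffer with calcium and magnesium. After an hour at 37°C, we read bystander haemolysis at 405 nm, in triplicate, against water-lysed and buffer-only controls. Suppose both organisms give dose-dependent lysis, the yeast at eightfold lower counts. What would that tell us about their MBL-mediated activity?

Bystander haemolysis reports complement activation by any route. An MBL assay of this kind relies on a mannan-rich activator and a highly diluted test serum, making MBL limiting while the deficient serum supplies the remaining components.

Here the pooled serum is half of the initial mixture and a third of the final one. The alternative pathway, which fades on dilution, is fully competent at those concentrations with magnesium present. Anti-C1q does not block it, and both yeast walls and staphylococci can activate it without MBL. Staphylococci can also engage ficolins. These routes could account for much of the lysis, and neither water nor buffer controls would reveal that.

Counts also assume comparable particles. A yeast cell has very roughly twenty times the surface area of a staphylococcus, enough to explain an eightfold difference by itself.

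The result would therefore show only that yeast produces more lysis per counted particle under these conditions, without ranking MBL-mediated activity. Each organism should be retested using MBL-deficient serum throughout, with and without purified MBL, at a dilution where lysis without MBL is minimal. Serum-only and microbe-only wells would reveal background lysis, including that from staphylococcal haemolysins. The MBL-dependent increment can then be compared per unit surface area.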